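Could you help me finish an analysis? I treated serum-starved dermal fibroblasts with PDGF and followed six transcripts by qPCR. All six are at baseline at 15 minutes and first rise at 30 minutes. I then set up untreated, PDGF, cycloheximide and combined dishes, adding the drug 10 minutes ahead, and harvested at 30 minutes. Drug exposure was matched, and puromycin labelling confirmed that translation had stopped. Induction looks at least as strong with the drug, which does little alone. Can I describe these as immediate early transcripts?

Your design supports that description, and the standard calculation is all that remains.

Resistance to cycloheximide becomes doubtful when it is measured well after a transcript starts to rise. RNA that was initially suppressed can keep accumulating, probably because the drug activates stress kinases and prevents feedback repressors from being made, until the deficit disappears. You harvested at 30 minutes, just as these transcripts first rose, so there was no earlier period of induction in which to fall behind and recover.

1. Convert the normalised qPCR values to linear quantities. Label the untreated mean U, PDGF alone S, cycloheximide alone C and the combination B.
2. Confirm that S is significantly above U for each transcript. Without real induction, the denominator in the next step is mostly noise.
3. Calculate fractional inhibition as 1 − (B − U)/(S − U).
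4. Repeat with 1 − (B − C)/(S − U), which treats the drug's own effect as additive. Since your C is close to U, the answers should be similar. Flag any transcript whose class changes.
5. Call a transcript immediate early if inhibition is below 20%. Negative values indicate superinduction and also qualify. Should any fall between 20% and 80%, call it probable second phase. Above 80%, with no effect of the drug alone, it would be clear second phase.
6. Plot the four conditions with their replicates beside the PDGF time course, so readers can see that the harvest coincided with onset.

The cutoffs are working conventions, so give the uncertainty for anything near a boundary. For the transcripts that pass, write that they are immediate early, with induction resistant to cycloheximide at its onset. You do not need another harvest to make that statement.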